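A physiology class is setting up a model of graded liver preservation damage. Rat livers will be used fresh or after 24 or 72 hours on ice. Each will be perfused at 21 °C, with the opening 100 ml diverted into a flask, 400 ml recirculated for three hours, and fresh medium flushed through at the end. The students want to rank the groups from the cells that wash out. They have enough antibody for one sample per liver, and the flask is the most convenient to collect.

**1. Which sample should get the antibody, and why?**

They should use the mixed recirculated perfusate, collected at three hours before the flush. Severely injured livers yield intact hepatocytes late, so the flask could show a hepatocyte share around eight times lower at 72 hours than at 24, reversing the ranking. Whether this reflects lysis during storage or slow detachment is unsettled. The final flush tends to order groups correctly but separates them less.

**2. How do they turn that sample into a score?**

Within an hour, they pellet the cells at 200 g and stain them. Among whole nucleated cells, they count those that are ASGR1-positive, CD45-negative and SE1-negative. The score is 100 times that count divided by all nucleated cells. Absolute counts belong beside it, because total release falls with injury.

**3. How far can they trust it?**

Support is limited and provides no viability threshold for single organs. They should confirm that higher-scoring groups also release more aspartate aminotransferase, make less bile and consume less oxygen.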